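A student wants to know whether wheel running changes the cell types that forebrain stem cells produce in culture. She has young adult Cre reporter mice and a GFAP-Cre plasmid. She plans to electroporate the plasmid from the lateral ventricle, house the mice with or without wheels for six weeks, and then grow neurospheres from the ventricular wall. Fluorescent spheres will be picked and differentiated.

**Why will the usual approach, relying on a GFAP plasmid, leave her with almost nothing to pick?**

Electroporation from the adult ventricle mostly labels the ependymal layer and essentially misses the sphere-forming lineage. A promoter can act only in cells that receive the DNA. Expect normal sphere growth with virtually no labeled spheres, even after eight weeks.

**Would labeled neurons or small fluorescent clusters show that she had reached the right cells?**

Neither would. Electroporated cells make a few neurons in vivo, but in culture they stall at 5-10 cells and disappear on passaging. She should set a sphere size threshold beforehand and passage apparent positives.

**What should she do instead?**

She should give tamoxifen to GFAP-CreERT2 reporter mice, accepting that deeper astrocytes also recombine. The evidence against electroporation comes from small groups and one protocol, so she can check by piloting about three mice per method, confirming plasmid delivery in sections from parallel animals. The labeled fraction among full-sized spheres then tells her how many mice will supply enough material.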